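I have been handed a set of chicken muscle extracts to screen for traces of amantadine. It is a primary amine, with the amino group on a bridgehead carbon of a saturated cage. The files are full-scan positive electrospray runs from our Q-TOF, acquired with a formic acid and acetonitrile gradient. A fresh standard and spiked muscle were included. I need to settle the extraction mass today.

Can I trust the calculated protonated mass? I would hesitate with an easily oxidised amine, such as an N-aminoindoline, which can shed two hydrogens and turn up mostly 2.0157 Da lower. Amantadine has no such easy route. The carbon bearing its nitrogen carries no hydrogen, and the cage cannot readily become aromatic.

I will therefore use ordinary [M+H]⁺ at m/z 152.1434, with an initial window of ±0.003 Da. I will match retention to the standard and judge sensitivity from the spiked muscle, as I usually do.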